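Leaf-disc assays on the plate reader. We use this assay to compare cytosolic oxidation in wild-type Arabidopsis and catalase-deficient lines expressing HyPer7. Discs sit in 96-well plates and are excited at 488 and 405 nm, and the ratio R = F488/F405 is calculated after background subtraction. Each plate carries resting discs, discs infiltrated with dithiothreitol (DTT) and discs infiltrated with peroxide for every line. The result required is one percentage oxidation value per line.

1. Read 10 mM DTT against mock infiltration at three minutes for every line. In redox-altered tissue DTT can oxidise HyPer7, probably by provoking peroxide production, so a line's own DTT value may understate its oxidation.
2. Reject DTT wherever it fails to lower R. A steady reading can still be wrong. Evidence for reversal comes from transiently expressing Nicotiana benthamiana, so test these lines directly.
3. Express cytosolic ascorbate peroxidase (APX) beside an enzyme-free control to obtain an independent floor. Take Rmin from whichever single treatment reproducibly lowers R most. Never add DTT to APX discs, because the ratio can rise.
4. Read Rmax at three minutes in 10 mM peroxide, without added APX, which suppresses the response. Confirm saturation across 0.1–10 mM.
5. If any line lacks a valid floor, apply wild-type endpoints throughout at matched settings and label the scale wild-type-referenced. If maxima differ, report ratios relative to wild-type mock instead.
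6. Calculate the index 100 × (R − Rmin)/(Rmax − Rmin). Compare it with raw ratios, since differences appearing only after calibration implicate the references.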